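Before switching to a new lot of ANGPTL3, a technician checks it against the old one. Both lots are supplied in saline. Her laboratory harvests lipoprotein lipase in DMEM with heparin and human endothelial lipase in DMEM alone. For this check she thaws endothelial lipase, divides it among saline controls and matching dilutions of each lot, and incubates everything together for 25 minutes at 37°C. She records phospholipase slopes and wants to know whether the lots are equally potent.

Question 1. When would a saline control be an inadequate reference for this enzyme?

It would be inadequate if the test samples contained heparin that the control lacked. At body temperature, 1 U/ml can take more than a third off the half-life of soluble endothelial lipase while shielding it from ANGPTL3. Without a heparin control of the same age, that faster decline could be credited to the inhibitor.

Question 2. Does that concern arise in her lot check?

It does not. The laboratory uses heparin to harvest lipoprotein lipase, which plays no part in this assay. Her enzyme came in DMEM alone and her inhibitors came in saline. The controls shared the incubation, so they already reflect spontaneous loss.

Question 3. How should she compare the lots?

She should subtract the blank and compute 1 − (sample slope / saline slope) at every dilution. She can then plot both concentration curves and accept the new lot if its potency matches the old one within the laboratory's usual tolerance.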